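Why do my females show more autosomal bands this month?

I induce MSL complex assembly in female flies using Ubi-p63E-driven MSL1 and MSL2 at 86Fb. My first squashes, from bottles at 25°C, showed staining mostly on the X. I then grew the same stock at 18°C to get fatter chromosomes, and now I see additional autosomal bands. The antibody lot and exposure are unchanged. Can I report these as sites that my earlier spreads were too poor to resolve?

MSL1 and MSL2 expressed together from that promoter and site can be more plentiful at 18°C than at 25°C. This surprises people accustomed to GAL4/UAS, which weakens on cooling. You may have raised the dose while improving the chromosomes, and images alone cannot separate those changes.

Grow parallel bottles at both temperatures and dissect glands from female third instars. Blot for both proteins, since additional MSL1 can raise MSL2 too. Include wild-type male glands as a physiological reference and a twofold dilution series to keep quantification within range.

For each protein, calculate R = (band/loading control at 18°C) / (band/loading control at 25°C). Repeat with independent rearings and put a confidence interval on log R. An interval wholly above zero supports an increase. You need your own estimate, because the effect is known from just one genotype and its magnitude is unsettled.

If levels rise, report the bands as possibly dependent on dose, and look for them in your best 25°C spreads. If R is close to one, better resolution becomes the more plausible explanation.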